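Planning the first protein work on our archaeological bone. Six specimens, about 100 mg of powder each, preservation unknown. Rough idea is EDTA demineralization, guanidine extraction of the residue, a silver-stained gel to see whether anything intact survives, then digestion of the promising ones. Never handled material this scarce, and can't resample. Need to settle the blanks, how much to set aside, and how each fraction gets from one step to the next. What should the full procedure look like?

I'd extract 20 to 25 mg per specimen and archive the rest, after rehearsing on expendable bone. Don't let the gel decide what gets digested, because smeared or blank lanes can still yield good peptides.

Carry an extraction blank throughout, add a digestion blank, and process a known bone separately. Use low-binding tubes and avoid wool and latex.

- Demineralize in 1 mL of 0.5 M EDTA, pH 8, rotating at 4 °C for 24 to 48 hours. Spin and keep the supernatant, which contains protein too.
- Rinse the residue with water, saving the rinses. Extract in 300 µL of 6 M guanidine hydrochloride, 50 mM Tris, pH 8, at 65 °C for two hours. Keep the pellet.
- Exchange both extracts separately into 50 mM ammonium bicarbonate on 3 kDa filters, using four tenfold rounds. Guanidine inhibits trypsin, and EDTA interferes downstream. Save the filtrates for small peptides, and any precipitate for digestion.
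- Use 10% for an MS-compatible silver stain, freeze 30% and digest 60%.
- Reduce, alkylate and digest overnight at 37 °C with about 0.5 µg trypsin, then acidify and desalt on C18.

If the rehearsal shows poor recovery, use SP3 bead cleanup for the digestion portion. The guanidine gel portions can skip the filter too, all diluted to 3 M, though they'll precipitate SDS in the wells. Run a Laemmli gel at 80 V until precipitate forms and the dye enters the stack, then power off, flush the wells and replace the buffer. Rehearse this too, since bone extracts may be too dilute.

Run blanks before specimens on the LC-MS, with washes between, and include deamidation and hydroxyproline in the search.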